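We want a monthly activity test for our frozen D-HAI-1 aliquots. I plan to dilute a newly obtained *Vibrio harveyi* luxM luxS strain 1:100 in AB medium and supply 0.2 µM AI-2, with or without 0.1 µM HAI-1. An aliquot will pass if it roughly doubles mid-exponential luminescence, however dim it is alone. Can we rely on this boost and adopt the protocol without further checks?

Yes, the boost is real, and your concentrations are suitable. In at least one luxM luxS strain grown this way, HAI-1 roughly doubles the response to low AI-2, despite giving only about a thousandth of equimolar AI-2's light by itself. However, results differ between labs, so your new strain needs a qualifying run before you set a pass mark.

1. Grow three independent overnight cultures and dilute each 1:100 in AB medium.
2. Divide each among vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and both signals, keeping solvent equal. Include your two proposed routine treatments as well. Check the isomer on the label, as the L form is reported not to induce light.
3. Measure luminescence and OD600 in mid-exponential phase. Record the time and density so that you can reproduce them monthly.
4. Using light per OD600, calculate two ratios for each culture: HAI-1 alone over AI-2 alone, and both signals over AI-2 alone.
5. If the first ratio is tiny and the second is near two, the reagent is active and your design works. If HAI-1 is bright alone, it is also active, and you can score it directly.
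6. If HAI-1 neither induces nor boosts, test it with a dedicated HAI-1 reporter before discarding it.

Don't raise HAI-1 in the hope of a larger effect. Where this pattern holds, going above 0.1 µM adds nothing. A pass therefore demonstrates activity without proving that the aliquot is at full concentration.

Keep the plate from running overnight, too. Other luxM luxS strains reportedly respond to HAI-1 alone after 14–16 hours. Buildup of the third signal, CAI-1, might contribute, but culture age, strain or lab could equally explain it. A later reading would need its own ratios.

If all three cultures show the boost, adopt your protocol at that read time and base the pass mark on the increase you measured.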